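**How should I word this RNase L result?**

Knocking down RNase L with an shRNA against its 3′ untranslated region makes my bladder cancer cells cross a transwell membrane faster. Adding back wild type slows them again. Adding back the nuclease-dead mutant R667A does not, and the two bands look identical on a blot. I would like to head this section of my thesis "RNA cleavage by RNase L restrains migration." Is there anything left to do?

**Best answer**

Test Y312A alongside R667A before you use that heading. Y312A blocks activation by impairing binding of the activator 2-5A, leaving the nuclease domain untouched. R667A might change conformation or partner binding as well as cleavage, and your blot would look the same. An established dead mutant can therefore fail where a differently inactivated one rescues completely. Another nuclease-site mutant could simply share the defect.

1. Assemble empty vector, wild type, R667A and Y312A. The activator-binding mutant K240N/K274N is optional. Give priority to the single direct contact, since altering motifs that may hold domains together risks another ambiguous failure.
2. Include residues 1–335, which omit the nuclease and keep the interaction domain whole. A shorter truncation such as E265X cuts into that domain.
3. Express everything at matched levels in your knockdown cells, using constructs without the targeted untranslated region.
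4. Transfect 2-5A or poly(I:C) and measure ribosomal RNA cleavage for each variant. Do this in cells without endogenous activity, and ideally in your bladder line too.
5. List cleavage beside rescue for every construct, treating any additional phenotype separately.

Look for a variant that cannot cleave but still slows migration. One such variant argues that cleavage is dispensable, even if all the rest fail. If Y312A is that variant, check it for residual activity, because the ribosomal RNA assay can miss weak or selective cutting. Rescue by the fragment in knockout cells would be more convincing. If no inactive variant rescues, your heading gains support but remains unproven.

The existing evidence for cleavage-independent control of migration is thin, so let your own panel decide. Likewise, run a co-immunoprecipitation before blaming any failure on a lost partner.

Today you can write, "R667A did not rescue, and whether cleavage is required remains unresolved."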